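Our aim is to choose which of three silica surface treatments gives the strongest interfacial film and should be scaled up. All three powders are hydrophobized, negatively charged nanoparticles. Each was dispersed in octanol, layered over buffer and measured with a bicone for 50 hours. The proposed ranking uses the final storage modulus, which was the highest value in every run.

Ranking final moduli could reward the powder that settles most. Dissolved water can aggregate silica, which then accumulates on an interface that repels it, and presaturation may worsen this.

We will therefore track haze and supernatant concentration for 50 hours in dry, partly wet and saturated octanol, and dry octanol over buffer, matching cell material and depth. Only dried-oil readings preceding appreciable deposition will be ranked, and only for powders that lower pendant drop tension against a blank, with impurities excluded. Continued stiffening with haze and unchanged tension will be labeled probable sedimentation.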